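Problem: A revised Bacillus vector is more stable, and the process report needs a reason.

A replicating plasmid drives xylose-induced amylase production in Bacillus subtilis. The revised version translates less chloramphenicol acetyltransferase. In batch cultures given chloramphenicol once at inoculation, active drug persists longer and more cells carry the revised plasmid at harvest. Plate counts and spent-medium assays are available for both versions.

Possible causes: Slower drug inactivation may suppress plasmid-free cells for longer. Alternatively, making less marker may leave carriers at a smaller disadvantage. Both predict your observations, so more cultures containing chloramphenicol will not settle the matter. Do not rule out the marker's cost just because amylase seems far more expensive to make.

Procedure:

1. Grow both vectors in medium with no chloramphenicol, alongside the usual medicated cultures. This is the essential comparison. Run each with and without xylose to see whether production drives loss.

2. Take samples when xylose is added, every few hours afterward, and after overnight growth. A late sample alone may find both cultures overrun.

3. Spread each sample on plain and selective agar. First confirm that the selective dose stops the empty host while allowing full recovery of each construct. Retention is the selective count divided by the plain count, corrected for dilution.

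4. At each time, subtract the original vector's retention from the revised vector's. Do this separately for cultures with and without drug.

5. Measure when active chloramphenicol falls below the host's minimum inhibitory concentration, and compare that time with the production period. Use timed samples, because projecting from a half-life can err in either direction.

Interpretation: Similar gains in the two media mean that the improvement is independent of selection. Report reduced marker burden as the probable cause. A smaller or absent gain without drug supports a contribution from selection, especially if the medium remains inhibitory well into production.

Limits: The expectation that burden matters comes from β-lactamase in induced E. coli, and even there it is an inference. Chloramphenicol may last long enough to govern retention, so let the drug-free cultures decide. Claim better growth or amylase yield only if you measure it, and check the overnight counts before describing loss as prevented.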